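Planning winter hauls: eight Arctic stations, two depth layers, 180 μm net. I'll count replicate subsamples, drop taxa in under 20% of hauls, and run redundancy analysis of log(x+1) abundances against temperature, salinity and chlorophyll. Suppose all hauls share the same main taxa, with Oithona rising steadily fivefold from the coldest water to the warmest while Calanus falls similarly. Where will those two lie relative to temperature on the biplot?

Oithona should point roughly along the temperature arrow and Calanus roughly opposite, since redundancy analysis fits linear responses and both trends are steady. The 180 μm net could distort this, because it loses many small Oithona stages. To erase the pattern, though, retention would have to fall about fivefold towards warm water, and the same mesh in every haul should mostly lower counts throughout, which barely affects log-scale slopes. Both taxa survive the 20% filter, and shared main taxa suggest a gradient short enough for a linear method. The expected picture holds: Oithona lies on the warm side and Calanus on the cold side, with arrows of broadly similar length.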